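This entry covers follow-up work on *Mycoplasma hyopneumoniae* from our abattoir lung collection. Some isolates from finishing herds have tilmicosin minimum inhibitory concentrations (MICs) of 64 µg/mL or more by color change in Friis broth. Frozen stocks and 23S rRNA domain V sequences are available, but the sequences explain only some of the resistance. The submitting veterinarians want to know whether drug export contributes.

Most people would repeat the MICs with the customary 20 µg/mL reserpine. That dose itself inhibits this species, delaying acid production and imitating restored susceptibility.

1. **Start at 5 µg/mL final.** This can leave growth intact while lowering some macrolide MICs several hundredfold. Support comes from one laboratory lineage, so our isolates need checking.
2. Incubate about 10⁶ CFU/mL with 0, 5, 10 and 20 µg/mL. Omit antibiotic and match the DMSO to isolate reserpine's effect.
3. Keep the highest dose that turns with the control, at around 48 hours. Reject any delay, because slowing alone can distort MICs. If 5 fails, go lower.
4. Count colonies on drug-free agar daily for 96 hours, using susceptible and resistant strains. Require overlapping curves, since color measures growth indirectly.
5. Run paired MICs, with reserpine-only and solvent-only wells for every isolate to catch differences in tolerance.
6. Divide the MIC without reserpine by the MIC with it. A reproducible ratio of four or more suggests efflux. Consult the sequences, because position 2058 mutants may shift little and stay highly resistant.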